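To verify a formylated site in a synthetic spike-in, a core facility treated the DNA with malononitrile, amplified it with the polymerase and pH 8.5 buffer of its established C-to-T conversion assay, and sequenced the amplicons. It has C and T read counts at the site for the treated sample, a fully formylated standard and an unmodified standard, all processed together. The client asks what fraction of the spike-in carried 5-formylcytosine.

Start with the origin of a T read. Malononitrile modifies 5-formylcytosine, the polymerase places A opposite the adduct, and later copying turns that position into T.

A insertion is troublesome in direct extension with Thermo Sequenase near pH 7.0, where it causes pausing and clutters the ladder. There, lowering dATP to 37.5 µM and raising dGTP to 150 µM helps by favouring G. This facility is counting conversions after PCR at alkaline pH, where A insertion is the signal. Favouring G would make modified sites read as C, so the established mix and ordinary analysis are right.

Let f be the formylated fraction, and calculate T/(C + T) for each library. Call this value t for the sample, c for the fully formylated standard and b for the unmodified standard. Modified molecules contribute fc to the T fraction, while the rest contribute (1 − f)b. Therefore t = fc + (1 − f)b, which rearranges to f = (t − b)/(c − b).

Report that estimate. It assumes that both kinds of molecule amplify similarly, which a known mixture of the standards can check.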